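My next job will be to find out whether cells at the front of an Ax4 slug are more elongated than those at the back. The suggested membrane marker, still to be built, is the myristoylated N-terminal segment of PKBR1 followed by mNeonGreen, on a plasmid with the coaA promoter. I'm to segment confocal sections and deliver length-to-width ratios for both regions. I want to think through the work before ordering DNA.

The ratios depend on complete outlines in both regions, so the tag is my biggest decision. The suggested design puts mNeonGreen last, and plasmid constructs like that can be bright in growing Ax4 but mostly dark in slugs. The remaining cells might have perfect outlines, and I'd end up describing those few as though they represented the tissue.

Since nothing is built yet, I'll put Achilles after the anchor. Moving mNeonGreen to the front is unsuitable here, because myristoylation needs the anchor at the N-terminus. Labs don't all get the same result with mNeonGreen, so if someone offers me a finished version, I'll test it alongside mine.

1. I'll electroporate 1 μg of plasmid and select in HL5 at 22°C, growing untransformed cells separately for background.
2. I'll wash the cells in 12 mM KH2PO4 and 8 mM Na2HPO4 at pH 6.5, bring them to 2 × 10^7 cells/mL, and place 5 μL drops on 2% agar.
3. After about 15–24 hours, I'll excise agar bearing slugs and turn it over onto a coverslip with one or two 50 μm spacer rings filled with liquid paraffin.
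4. I'll excite at 488 nm and collect through a 525/50 filter, capturing growing cells and around ten slugs from tip to tail at unchanged settings.
5. After subtracting background, I'll ask whether the signal persists along the slug and sits at the membrane. Any construct that passes can stay. If none does, I'll look into the promoter, plasmid, anchor and optics.

With a marker that outlines cells throughout, I'll fit an ellipse to each cell, divide the long axis by the short one, and compare front with back within each slug.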